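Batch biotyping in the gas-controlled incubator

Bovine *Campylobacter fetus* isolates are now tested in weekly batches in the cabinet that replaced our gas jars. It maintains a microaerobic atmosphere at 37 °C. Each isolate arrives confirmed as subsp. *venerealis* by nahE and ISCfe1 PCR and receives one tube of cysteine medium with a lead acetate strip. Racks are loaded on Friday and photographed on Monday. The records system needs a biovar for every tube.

1. Keep the tubes in a sealed container under microaerobic gas, with an uninoculated tube and known strains of both biovars. Contamination could otherwise pass for a late reaction.
2. On Monday, enter black strips as intermedius and white strips as pending. Steady gas and heavy growth do not make an early negative final, since around 20% of intermedius isolates have yet to show H₂S at 72 hours.
3. Return the rack and photograph it again on Wednesday, which is day five. This step matters most, because the majority of slow producers will now have blackened their strips and can be entered as intermedius.
4. Send anything still white for L-cysteine transporter PCR, because a few intermedius isolates remain negative. The complete transporter of intermedius gives 714 bp, while the partly deleted one of venerealis gives 310 bp. Favour PCR in a conflict, but record both findings.
5. State the method and incubation time, and write "presumptive venerealis" for negatives without PCR. The five-day reading has had little validation, so periodically compare both photographs with PCR results.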